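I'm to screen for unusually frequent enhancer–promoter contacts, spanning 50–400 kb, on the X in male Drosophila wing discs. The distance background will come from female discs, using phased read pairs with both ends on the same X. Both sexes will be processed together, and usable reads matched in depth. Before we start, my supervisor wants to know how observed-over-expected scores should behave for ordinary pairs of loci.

The obvious worry is that phasing discards most reads, but we're matching usable depth, so that won't separate the samples.

What bothers me more is that I'd be measuring one member of a joined pair and using it to predict an object that stands alone. Filtering out a partner's signal doesn't undo its physical influence. Whatever shape the partnership imposed is still in the data.

Fly homologs pair in somatic cells, so my female reads describe an X lying against another X. The male X has no such neighbour. I couldn't guess the direction from that alone, but in one whole-chromosome model, unpairing makes decay shallower with chromatin states held fixed, probably because a lone fibre is more flexible. I should therefore suspect that ordinary scores will drift upward with distance, and that my most distant "enhancer contacts" could be background.

So the background needs a control for pairing, which equal depth doesn't supply. I'll simulate the X as 10 kb beads labelled by chromatin state, first with homologs tethered at all active beads, 75% of Polycomb beads and half of the rest. Then I'll start the copies apart, untethered, and let them refold with nothing else altered. A few hundred trajectories, with contacts counted within 160 nm, should indicate how much drift lost pairing could cause. For the screen itself, I'll score each contact against the male X's own median at that separation.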